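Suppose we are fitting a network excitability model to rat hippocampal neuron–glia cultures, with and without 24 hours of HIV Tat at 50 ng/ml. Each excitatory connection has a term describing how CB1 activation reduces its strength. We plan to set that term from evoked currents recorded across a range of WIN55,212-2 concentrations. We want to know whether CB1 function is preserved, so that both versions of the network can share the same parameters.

Start with what a recording measures. For agonist concentration C, a simple description of fractional inhibition is

I = Imax × C / (C + EC50).

Both parameters belong to that particular agonist acting on that synapse. The network's own agonist is 2-AG, so borrowing from WIN55,212-2 (WIN) assumes that Tat affects both alike.

In these cultures, that assumption fails for at least one form of Tat. WIN's parameters stay essentially the same, while the 2-AG EC50 rises from about 0.4 to 1.6 µM and THC loses most of its effect.

Now take equal 2-AG maxima for illustration. At 0.4 µM, the equation gives half of maximal inhibition in controls and a fifth after Tat. At 30 µM, both exceed nine tenths. A WIN fit would therefore overstate the network's brake, and one saturating dose of 2-AG would barely expose the error. The method follows.

1. Measure 2-AG curves in both groups at 0.5 Hz, with points below, between and above the two EC50 values. Fit each group separately.

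2. Measure THC responses at 0.1–1 µM and 0.1 Hz, as a second test of receptor function.

3. Because laboratories report differing outcomes, test the mismatch directly in sister cultures, all at 0.1 Hz. Use 1 µM THC, with WIN and 2-AG at control half-maximal concentrations, beginning near 8 nM and 0.4 µM. Normal WIN with either other response weakened calls for confirmation by full curves. Agreement among all three means WIN masks nothing.

4. If 2-AG alone weakens, inhibit monoacylglycerol lipase in both groups with 1 µM JZL184 for 24 hours and retest at 0.2 µM. Recovery points to faster breakdown, while persistence argues against that enzyme.

Scale each excitatory weight by 1 − I, using its own group's 2-AG fit. Share the CB1 parameters only if both 2-AG and THC responses match.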